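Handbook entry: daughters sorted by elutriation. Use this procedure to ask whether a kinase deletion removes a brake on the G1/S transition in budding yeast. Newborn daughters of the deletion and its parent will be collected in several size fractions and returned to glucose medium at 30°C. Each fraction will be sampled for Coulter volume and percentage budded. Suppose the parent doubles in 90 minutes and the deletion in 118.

1. Pair fractions with equal newborn volume, because smaller newborns wait longer.
2. Compare minutes until half have budded. Wild-type daughters born equally large average nearly the same G1 across media giving 86–124 minute doublings, so slow growth alone lowers budding volume and imitates a missing brake.
3. Cross-check volume gained within each pair, since timing only partly solves the problem. Earlier budding with normal gain is probably a false hit.
4. Pursue the kinase as an inhibitor if deletion daughters both bud sooner and gain less. Withhold that call if they merely bud smaller.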